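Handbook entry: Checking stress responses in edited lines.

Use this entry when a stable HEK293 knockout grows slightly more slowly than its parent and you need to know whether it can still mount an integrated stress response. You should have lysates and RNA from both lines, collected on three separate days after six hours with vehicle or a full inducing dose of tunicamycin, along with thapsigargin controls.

We normally use blots and target transcripts, which can miss mild, chronic activation in adapted cells. Six hours of full-dose tunicamycin is strong, acute stress, so proceed normally.

1. Blot phosphorylated and total eIF2α, because their ratio separates phosphorylation from abundance.
2. Measure CHOP and ASNS transcripts against stable references to confirm downstream output.
3. Check the thapsigargin samples, since they show that large responses are detectable.
4. Compare each line with its own vehicle control, because baselines can differ. Report reproducible induction as evidence that the line still responds.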